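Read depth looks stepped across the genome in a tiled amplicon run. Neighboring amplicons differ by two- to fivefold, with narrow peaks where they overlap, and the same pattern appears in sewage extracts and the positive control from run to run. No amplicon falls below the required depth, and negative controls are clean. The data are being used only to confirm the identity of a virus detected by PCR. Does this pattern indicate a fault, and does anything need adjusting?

No, this is normal for tiled amplicon sequencing, and nothing needs adjusting.

Each primer pair amplifies with a slightly different efficiency, and those differences compound over the PCR cycles, giving each amplicon its own plateau. Two- to fivefold between neighbors is unremarkable. The narrow peaks appear because reads from both amplicons are counted where they overlap. Seeing the same pattern in sewage and the positive control, run after run, shows that it belongs to the primer scheme.

With every amplicon above the required depth and clean negatives, you can go ahead and confirm identity from the primer-trimmed consensus as usual. Rebalancing the primers would not change that result. Keep a typical depth plot for comparison, so that you can spot an amplicon that suddenly drops out in a future run.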